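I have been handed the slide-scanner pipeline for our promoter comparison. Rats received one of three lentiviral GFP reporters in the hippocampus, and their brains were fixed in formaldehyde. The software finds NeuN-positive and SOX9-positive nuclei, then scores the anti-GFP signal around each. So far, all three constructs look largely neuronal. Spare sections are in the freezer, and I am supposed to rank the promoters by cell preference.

My ranking depends on detecting both cell types. Fixation may hide enough GFP epitopes to lose astrocytes while neurons stay bright, and the software would call that promoter preference. I will heat spare sections before blocking (0.1 M Tris, pH 8.0, 50 mM glycine, 80°C, 15 minutes) and scan them alongside unheated neighbors at one exposure, with uninjected tissue in both sets. The support for this is thin, so my paired counts must settle it. If the GFP-positive share of astrocytes rises and controls stay blank, I will heat everything before ranking.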